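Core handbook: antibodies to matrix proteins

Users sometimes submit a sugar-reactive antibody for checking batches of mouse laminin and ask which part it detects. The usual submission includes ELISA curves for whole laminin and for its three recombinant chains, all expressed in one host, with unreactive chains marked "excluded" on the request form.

The "excluded" chains have never been tested as separate domains.

1. Assay their domains beside whole laminin. A domain can bind strongly although its parent chain, from the same host, does not. Evidence is limited, so check each.
2. Disable every N-glycan site in a reactive domain, one per mutant, and titrate. Include complex-type sites, because any class could supply the contact.
3. Rebuild the mutations that lower binding in intact recombinant laminin, alone and together. Report the location as provisional until binding drops there, because fragments can offer incidental contacts.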